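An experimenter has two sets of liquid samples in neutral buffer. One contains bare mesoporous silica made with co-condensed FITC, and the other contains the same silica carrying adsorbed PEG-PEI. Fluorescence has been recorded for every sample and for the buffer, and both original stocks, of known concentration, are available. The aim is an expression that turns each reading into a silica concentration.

The PEI can reach the dye through open pores. Write signal − blank = d × b × C, where d is dye per silica mass, b is dye brightness and C is concentration. Although cationic, the coating can lower d × b roughly 5- to 20-fold, a tentative range to check at equal C. One slope therefore cannot serve both sets.

Dissolving everything overnight in 1 M NaOH equalises b. Standards from each stock, digested alongside in the same buffer, account for d. Reading at 490/520 nm then gives C = (signal − blank)/(that stock's slope).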